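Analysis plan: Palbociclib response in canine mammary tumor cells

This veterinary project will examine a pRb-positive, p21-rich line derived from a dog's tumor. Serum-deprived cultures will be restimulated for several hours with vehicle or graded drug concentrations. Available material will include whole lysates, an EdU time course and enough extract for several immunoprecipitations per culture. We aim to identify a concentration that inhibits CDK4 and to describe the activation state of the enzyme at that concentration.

**Primary endpoint.** Dose selection will rest on phospho-pRb divided by total pRb in lysates harvested during G1, as defined by EdU labeling.

**Secondary endpoints.** Every extract will undergo parallel cyclin D1, cyclin D3 and p21 precipitations. We will tabulate recovered CDK4, cyclin and p21, activity per recovered CDK4, and the phosphorylated fraction of CDK4. That fraction is the most acidic form on two-dimensional gels, corresponding to human phospho-T172, divided by all forms.

**Interpretation.** The precipitations will never be pooled or substituted for one another. Effective treatment can reduce phosphorylation and activity in the p21 fraction while sparing both in cyclin fractions, apparently because active complexes become p21-free and washing removes the drug. Persistent cyclin-associated activity will therefore trigger neither dose escalation nor a finding of resistance. Decreases in the p21 fraction will count only as support, since CDK2 and CDK7 inhibition also cause them.

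**Verification.** These expectations rest on qualitative human cell data. We will test assay sensitivity with roscovitine throughout stimulation, and test redistribution by assaying cyclin D1 precipitates after p21 depletion.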